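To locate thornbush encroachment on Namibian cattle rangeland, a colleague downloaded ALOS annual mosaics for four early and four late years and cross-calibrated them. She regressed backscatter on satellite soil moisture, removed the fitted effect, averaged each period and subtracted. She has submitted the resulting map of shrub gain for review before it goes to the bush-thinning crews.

The moisture correction does not establish that this map is sound. Offsets between satellite paths can survive it, probably partly because the mosaics were already adjusted by their provider, and a bright late strip would look like encroachment. She should calculate change for all 16 early–late year combinations, divide each map by path pairing, and reject segments that are extreme for their neighbourhood. She should then rebuild both averages, weighting each year by how many of its comparisons survive locally. Before crews go out, she should confirm that gains do not follow path edges.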